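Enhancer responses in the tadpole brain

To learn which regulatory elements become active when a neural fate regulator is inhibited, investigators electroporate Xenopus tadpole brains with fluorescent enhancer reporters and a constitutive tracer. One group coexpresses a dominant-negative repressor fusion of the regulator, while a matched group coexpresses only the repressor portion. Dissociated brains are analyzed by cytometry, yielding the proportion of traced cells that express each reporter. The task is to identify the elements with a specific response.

Begin by adding a benchmark enhancer from an unrelated brain cell type, and test it with both effector plasmids. It should occupy the candidates' backbone and label enough cells to count at harvest. The regulator must not specifically control either the benchmark or its cell type. Several benchmarks are better than one.

This addition matters because a repressor fusion may increase expression broadly, producing convincing p-values for elements with no special relationship to the regulator. The repressor-only group does not cancel that increase. A construct lacking an enhancer can overlook it by remaining almost undetectable throughout.

For every reporter, divide the mean positive proportion in the fusion group by that in the control group. Next, divide each candidate's fold change by the benchmark's. A specific response requires a significant increase and a final ratio convincingly greater than one in two independent experiments, each with about four biological replicates.

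Broad increases of twofold to fourfold are possible, but the evidence is too limited to supply a cutoff for tadpoles. Your benchmark provides the local estimate. Modest true responses may be hidden within it, and surpassing it does not prove direct regulation.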